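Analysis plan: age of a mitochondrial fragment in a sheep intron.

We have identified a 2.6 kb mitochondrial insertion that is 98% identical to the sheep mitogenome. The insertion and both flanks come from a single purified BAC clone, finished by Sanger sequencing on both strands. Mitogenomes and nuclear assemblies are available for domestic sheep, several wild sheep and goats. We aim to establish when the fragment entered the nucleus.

Rejecting the 98% match as an artefact would be a hasty mistake here. Identity becomes suspect when abundant mitochondrial reads could have replaced an insertion's bases during whole-genome assembly or polishing. Our sequence comes from one isolated nuclear clone, so no such reads contributed. We will date it as it stands.

1. We will align it to a doubled mitogenome to allow for circularity, keeping alignments over 150 bp outside the control region.

2. We will reconstruct the ancestral mitogenome of sheep and goats, whose age is T. Among sites where that ancestor differs from modern sheep, we will find the fraction f at which the insertion has the modern base. The age is (1 − f) × T.

3. We will locate the flanks in several genomes per species. A shared insertion predates the split, whereas directly joined flanks suggest a later arrival.

4. We will compare the estimate with that bracket and the fragment's place in a mitochondrial tree, and report a range because such estimates are imprecise.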